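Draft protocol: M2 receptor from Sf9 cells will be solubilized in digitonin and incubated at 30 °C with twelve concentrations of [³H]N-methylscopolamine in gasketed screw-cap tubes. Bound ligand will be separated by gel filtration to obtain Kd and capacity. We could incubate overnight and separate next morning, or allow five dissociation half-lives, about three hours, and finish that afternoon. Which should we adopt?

Comments: Evaporation is the usual objection to a warm night, but the sealed tubes answer it. More important is that the shorter option infers completion from a single rate. A system that also rearranges slowly can pass through its final value and return much later, without that rate giving any warning.

Here the off-rate misses what is probably a gradual conversion of sites to weaker binding. The afternoon samples would hold excess ligand, exaggerating affinity, capacity or both.

Binding in this extract is greatest at about 20 minutes, then drops to a level that is constant between 9 and 21 hours. Continuing denaturation would not stop in that way. Adopt the overnight schedule as follows.

1. Follow specific binding at 1, 10 and 100 nM, frequently during the first hour and then at 3, 6, 9, 15 and 21 hours.
2. Confirm that each concentration reaches a nonzero plateau.
3. Incubate the full series for about 15 hours, expecting a Kd near 10 nM.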